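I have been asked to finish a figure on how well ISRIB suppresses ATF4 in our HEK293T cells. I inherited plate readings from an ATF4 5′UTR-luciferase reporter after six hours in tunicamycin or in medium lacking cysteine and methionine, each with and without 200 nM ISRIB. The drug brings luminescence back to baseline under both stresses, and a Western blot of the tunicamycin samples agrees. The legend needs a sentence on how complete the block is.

That blot only vouches for ER stress. Cysteine/methionine starvation induces the reporter more weakly, and ISRIB can flatten it while endogenous ATF4 falls only partway. I need a starvation blot, harvested at the same time as the luciferase samples, with tunicamycin as my full-block reference. For each readout I will calculate inhibition as (S − I)/(S − U), where S is starved, I is starved plus ISRIB, and U is fed, provided S − U clearly exceeds replicate noise. The legend will give both values, and its statement about ATF4 protein will come from the blot.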